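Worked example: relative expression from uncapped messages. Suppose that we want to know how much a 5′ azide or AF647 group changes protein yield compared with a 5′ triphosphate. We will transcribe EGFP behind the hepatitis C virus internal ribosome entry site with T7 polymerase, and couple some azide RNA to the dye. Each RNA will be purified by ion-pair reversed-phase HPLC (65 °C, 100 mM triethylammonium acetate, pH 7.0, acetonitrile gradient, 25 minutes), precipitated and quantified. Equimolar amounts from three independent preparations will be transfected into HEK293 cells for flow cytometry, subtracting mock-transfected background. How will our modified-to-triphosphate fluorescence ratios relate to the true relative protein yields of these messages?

Let's imagine that our three preparations agree, the mocks are clean, and the ratios are still wrong. Which step could hide from those checks? One candidate is the column. At 65 °C in acetonitrile without magnesium, the ribosome entry site loses much of its structure, and translation depends on that structure.

For this to distort a ratio, though, the RNA would have to stay misfolded, and to different degrees for different 5′ ends. The hepatitis C element is built largely from local hairpins and junctions that refold readily at physiological salt and magnesium, which the cytoplasm supplies. All three RNAs have the same sequence and thermal history, so any shared inactive fraction cancels. Twenty-five minutes at neutral pH without divalent metal should also cause little cleavage. A substantial end-specific artefact is unlikely.

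Next we can work back to quantification, since a dosing error would repeat in every batch. Could the dye inflate absorbance at 260 nm? One dye sits beside more than a thousand nucleotides, so its contribution is well below one percent. Its far-red emission is also well separated from EGFP, so it won't pass for protein.

Finally, the triphosphate could stimulate RIG-I and depress translation. HEK293 cells respond fairly weakly, and this purification removes much of the double-stranded by-product that would make sensing strong and variable. Any remaining response to the end itself, like any change in RNA lifetime, belongs to the yield difference we want to measure.

We should therefore expect the background-subtracted fluorescence ratios to track the true relative protein yields, within ordinary transfection scatter. We use mean fluorescence across live single cells, within the detector's linear range and at a common harvest time. A ratio of two then means about twice as much EGFP in these cells at that time, whether through longer RNA survival or faster translation.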